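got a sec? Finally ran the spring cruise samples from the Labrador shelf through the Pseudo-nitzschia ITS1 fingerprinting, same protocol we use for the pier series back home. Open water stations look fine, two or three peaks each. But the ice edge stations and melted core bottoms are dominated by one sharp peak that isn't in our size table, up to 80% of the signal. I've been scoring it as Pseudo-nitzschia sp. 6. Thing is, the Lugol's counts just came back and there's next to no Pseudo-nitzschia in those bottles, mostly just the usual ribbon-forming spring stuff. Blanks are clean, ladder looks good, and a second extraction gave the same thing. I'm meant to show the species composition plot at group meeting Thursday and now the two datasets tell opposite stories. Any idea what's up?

My bet is Fragilariopsis oceanica, which forms ribbons and thrives around sea ice. If you're using the PnAll primers, they match it perfectly and give a 190 bp product, within the Pseudo-nitzschia size range, which you might never notice at the pier. F. cylindrus or another ice diatom is the next possibility. A Pseudo-nitzschia missed in the counts is less likely, though small solitary cells are easy to overlook.

I'd check in this order:

1. See whether your peak is near 190 bp, allowing a few bases for instrument offset. If it isn't, or you use other primers, compare them with Fragilariopsis and other ice diatom ITS sequences in GenBank today, looking at the 3' ends and predicted product length.
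2. Ask whoever did the counts which ribbon formers they saw, and plot their abundance against the peak's share. Confirming the species may need cleaned valves.
3. Amplify your most dominated sample with unlabelled primers, Sanger sequence it and BLAST the result. At 80% it may read directly, and you can clone it if the trace is mixed.

For Thursday, relabel sp. 6 as "unassigned, suspected Fragilariopsis" and show its share of total signal in grey beside the counts. Recalculate richness and proportions from confirmed Pseudo-nitzschia peaks only, including at the open water stations, and flag stations where too little signal remains to do so reliably. The datasets may well agree, since with almost no Pseudo-nitzschia present, a cross-reacting relative can take over the PCR. If it's confirmed, add it to your size table as a non-target peak.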